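To pick out mutant cells in a fly ovary, geneticists arrange for them to lose a repressor and turn green. In older egg chambers, normal cells can turn green too, probably because repression is overpowered. A label that is reliable under one set of conditions can include extra cells under another.

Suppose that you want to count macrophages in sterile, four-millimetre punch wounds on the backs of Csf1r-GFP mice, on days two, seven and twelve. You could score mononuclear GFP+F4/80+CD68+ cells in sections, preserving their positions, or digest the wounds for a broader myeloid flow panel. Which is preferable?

The cases share a logic, though not a mechanism.

| Part | Ovary | Wound |
|---|---|---|
| Rule | Green means mutant | Four features mean macrophage |
| Changed conditions | Later stage | Inflammation |
| Extra cells | Normal cells | Possibly Ly6G+ cells |
| Error | Mutants overcounted | Macrophages possibly overcounted |

In virus-infected skin, Ly6G+ cells that probably don't descend from monocytes can show all four features and accumulate after monocytes do. Whether sterile wounds behave this way is untested, so choose the flow panel and find out.

Include Ly6C and Ly6G (clone 1A8), and divide CD11b+ singlets by these before reading macrophage markers. If Ly6G+ cells are rare on all three days, the concern lapses. Otherwise, count them separately and check their origin with a CX3CR1 reporter.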